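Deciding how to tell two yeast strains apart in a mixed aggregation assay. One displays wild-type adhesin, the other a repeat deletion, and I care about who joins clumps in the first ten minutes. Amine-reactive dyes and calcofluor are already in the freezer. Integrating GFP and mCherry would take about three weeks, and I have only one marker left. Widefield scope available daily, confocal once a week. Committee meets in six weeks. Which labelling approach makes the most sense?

Use the amine-reactive dyes, provided you have two well-separated colours. They attach covalently to the wall, won't dilute appreciably in ten minutes, and could give you data this week. Calcofluor can transfer between cells and perturbs the wall.

Wash the cells well in PBS, avoiding Tris and medium, whose amines consume the dye. Label about 10^8 cells per mL in 0.1 M bicarbonate, pH 8.3, for 20 to 30 minutes in the dark. Try 10 to 50 µg/mL dye and keep the lowest clearly visible dose. Quench with Tris, wash three times, and disperse the cells before mixing 1:1.

The main risk is that modifying lysines alters the adhesin, so compare labelled and unlabelled aggregation for each strain, and swap colours between replicates. If your adhesin responds to force, as Als5p does, the spins and resuspension alone may boost early clumping. In that case, include never-pelleted cells grown in buffered medium, and run the whole comparison in that medium. Wild type mixed with itself in both colours shows what unbiased joining looks like.

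Sample at 0, 2, 5 and 10 minutes with a wide-bore tip and image immediately on the widefield. Score free cells as well as clumps, since depletion is easier to count than a crowded aggregate. Save the confocal for clump interiors.

If labelling or its washes change aggregation, integrate cytoplasmic GFP in one strain and mCherry in the other, so you can mix them straight from culture. One marker is enough because they are separate strains. Decide by the end of week one and you can still make the committee meeting.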